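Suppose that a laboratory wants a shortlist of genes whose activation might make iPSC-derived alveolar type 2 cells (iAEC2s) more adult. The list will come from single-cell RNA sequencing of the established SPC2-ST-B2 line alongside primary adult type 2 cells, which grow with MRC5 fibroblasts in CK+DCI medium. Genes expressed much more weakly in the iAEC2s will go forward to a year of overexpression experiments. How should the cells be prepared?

Grow the iAEC2s in CK+DCI without fibroblasts, and keep the feeders for the primary cells only. Identical cocultures would distort the shortlist. Within a week in this medium, MRC5 cells lower SFTPC and NKX2-1 in this line and cause a KRT17-high subset to appear. Genes suppressed by coculture would then look like gaps in maturation, and the laboratory could spend its year correcting a defect that it had introduced. Plate the primary cells 21 days and the iAEC2s seven days before a shared capture, and rank the candidates from that comparison.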